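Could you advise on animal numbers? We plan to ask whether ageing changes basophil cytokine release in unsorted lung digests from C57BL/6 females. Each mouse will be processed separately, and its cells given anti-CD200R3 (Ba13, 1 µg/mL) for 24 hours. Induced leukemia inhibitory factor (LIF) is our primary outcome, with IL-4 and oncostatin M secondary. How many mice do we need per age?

A power calculation assumes that the effect still exists when you measure it, and you have a single endpoint long after the stimulus. If the system has settled by then, replication only gives you a more precise zero. Neuroscientists meet this after local serotonin lesions in rat cortex: levels can recover within about three months, probably by fibre regrowth, and extra rats cannot reveal the vanished deficit.

Your equivalent is LIF, whose elevation can be clear at 3 hours and gone by 24. Both ages could show no induction, and you would wrongly conclude that age is irrelevant.

There is also a separate, unexplained route to that null. Ba13 at your dose can induce no detectable LIF, IL-4 or oncostatin M in lung digests, even early, while anti-FcεRIα (MAR-1) induces all three without priming. Not every lab finds this, so compare the two in a pilot.

Use a few mice of each age, a million cells per well and MAR-1 at 1 µg/mL, with isotype wells and a basophil count for every mouse. Collect at 3 hours, when background is lower. Once IL-4 above isotype confirms activation, calculate group size from the between-mouse variation in isotype-subtracted LIF at that time.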